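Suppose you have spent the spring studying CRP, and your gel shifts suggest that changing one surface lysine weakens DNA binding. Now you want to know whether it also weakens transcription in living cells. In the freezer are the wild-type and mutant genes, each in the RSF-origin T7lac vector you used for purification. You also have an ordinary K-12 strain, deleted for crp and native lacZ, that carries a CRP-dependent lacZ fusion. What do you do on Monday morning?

Most of you will say that you start cloning, since a strain without DE3 has no T7 polymerase and should give a fixed leak at best. Yet a high-copy T7lac plasmid can respond to IPTG in such a host, and can exceed a regulator's native level. Perhaps the host polymerase reads through the lac operator, though that explanation is untested.

So on Monday, you transform. Then grow cultures at 0, 3, 5, 10 and 15 micromolar IPTG, plus 100 and 1000 to see the upper range. Crowd the low end, because a reporter may need very little. Harvest at OD600 0.6, load equal total protein, and blot with anti-CRP beside the crp-positive parent. Choose a dose for each construct that makes the bands equal, or you may mistake a scarce mutant for a weak activator. Assay at those doses, each with an empty-vector control, since uninduced cells may already contain CRP.

The evidence for this is narrow, so let your blot decide. Clone if you see no protein or no response, or if you need a true off state or native levels.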